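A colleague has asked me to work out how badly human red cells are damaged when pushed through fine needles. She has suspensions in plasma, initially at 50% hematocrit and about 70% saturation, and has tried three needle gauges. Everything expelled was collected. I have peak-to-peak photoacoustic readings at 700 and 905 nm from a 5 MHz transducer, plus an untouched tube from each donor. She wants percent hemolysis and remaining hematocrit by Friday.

My first instinct is to treat total hemoglobin as a constant and look for a spectral change. That would discard the useful information. At this concentration, lysis lowers both amplitudes together, and apparent hemoglobin falls roughly in step with the intact cells.

So I need absolute amplitudes, taken in fixed geometry and divided by fluence and gain. Using extinction coefficients, I will solve P = εHb·a + εHbO2·b at both wavelengths and sum a and b to get T. Each untouched tube supplies T0 and a spun hematocrit, H0. Lysis is then 1 − T/T0, and remaining hematocrit is H0·T/T0.

Since heavier damage tends to be overstated, I will mix each donor's reference with its clarified lysate over 0–30% lysis and correct my estimates from that curve. An independent hemoglobin assay will show whether clarification lost any pigment.

This approach has had little validation, so I will spin some needle samples for comparison. Anything within replicate scatter of baseline goes down as below detection.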